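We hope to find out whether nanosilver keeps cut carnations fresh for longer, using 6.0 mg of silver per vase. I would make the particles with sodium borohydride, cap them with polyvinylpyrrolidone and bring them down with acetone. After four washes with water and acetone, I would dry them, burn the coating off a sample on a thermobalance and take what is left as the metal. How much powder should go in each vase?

Get that amount from a silver assay. Powder made by your route retains sodium borate through repeated water and acetone washes. The salt loses water on heating but stays on the pan, so counting the residue as metal would shortchange every vase.

Record an X-ray diffraction pattern and compare any peaks below silver's first, near 38° 2θ with Cu Kα radiation, against the borates tincalconite and borax. If they match, first try dialysis against water alone, then dry and rescan.

Even with a clean pattern, digest a weighed portion in nitric acid and measure silver by atomic absorption, since diffraction overlooks polymer and noncrystalline salt. Divide 6.0 mg by the measured silver mass fraction.

"How much can I count on the dialysis, and what if the peaks are still there?"

How thoroughly it clears the salt is unsettled, and you should watch for clumping or lost particles. The assay gives the right silver dose even with borate present. If peaks persist, measure boron too, add control vases with matching borate, and dose from the assayed fraction.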